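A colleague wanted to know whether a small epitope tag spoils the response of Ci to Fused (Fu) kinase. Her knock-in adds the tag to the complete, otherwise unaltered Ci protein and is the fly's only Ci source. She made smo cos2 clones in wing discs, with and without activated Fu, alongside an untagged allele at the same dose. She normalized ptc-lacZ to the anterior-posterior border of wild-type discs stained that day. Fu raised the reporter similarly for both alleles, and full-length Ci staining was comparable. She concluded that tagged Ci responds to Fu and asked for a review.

Her conclusion is sound. Clones lacking Cos2 become misleading when a Ci variant has lost Fu sites through deletion or alanine substitution. Activated Fu then fails to stimulate the variant and often inhibits it, even if it responds strongly when Cos2 is present. Her protein retains every site, including S218, S286/T294, S1230 and S1382. Ci with intact sites is still strongly stimulated without Cos2, so the ordinary reading applies.

She should finish the analysis as planned. For each allele, she takes normalized activity with Fu, subtracts normalized activity without Fu, and compares the two differences with their confidence intervals. The rise with untagged Ci shows that the kinase works in these clones. The matching smo genotypes and ci doses make the comparison fair, and the similar Ci staining argues against a difference in abundance hiding a defect.

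She can report that the tag causes no detectable loss of Fu responsiveness in this assay. There is no need to repeat the experiment in another Cos2 background to support that statement.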